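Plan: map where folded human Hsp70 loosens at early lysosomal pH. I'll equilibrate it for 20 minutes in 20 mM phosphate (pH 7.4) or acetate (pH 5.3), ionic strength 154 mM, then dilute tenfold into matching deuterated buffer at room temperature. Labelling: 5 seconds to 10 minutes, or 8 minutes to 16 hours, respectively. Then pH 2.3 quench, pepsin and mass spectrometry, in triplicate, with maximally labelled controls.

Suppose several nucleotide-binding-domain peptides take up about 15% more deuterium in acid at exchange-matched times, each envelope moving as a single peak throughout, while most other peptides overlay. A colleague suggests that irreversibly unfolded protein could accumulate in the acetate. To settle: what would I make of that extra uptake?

I'll follow the protein first. It spends up to 16 hours in acetate, against minutes in phosphate, so it has time to unfold irreversibly. But those molecules would exchange almost completely and form a second envelope near my maximally labelled control, growing with time. Explaining 15% extra uptake would take a substantial fraction, which I should see, and would probably affect much of the domain. Single peaks moving throughout argue against that. Aggregates that escape digestion would lower my signal without adding deuterium to the survivors.

Next I'll follow the label. A drop of 2.1 pH units slows chemical exchange about 125-fold, so my acid series corresponds to roughly 4 seconds to 8 minutes at pH 7.4, giving good overlap. A general matching error would shift most peptides, yet most overlay. Histidine protonation can speed neighbouring amides, so I'd check sequence-specific rates for those peptides, though it is unlikely to explain several sustained differences. Deuterium lost after the shared quench should be similar in both conditions, and my controls correct for it.

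I would therefore read the extra uptake as local loosening of the nucleotide-binding domain at pH 5.3, in protein that remains largely folded. Accumulating irreversibly unfolded protein is an unlikely explanation.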